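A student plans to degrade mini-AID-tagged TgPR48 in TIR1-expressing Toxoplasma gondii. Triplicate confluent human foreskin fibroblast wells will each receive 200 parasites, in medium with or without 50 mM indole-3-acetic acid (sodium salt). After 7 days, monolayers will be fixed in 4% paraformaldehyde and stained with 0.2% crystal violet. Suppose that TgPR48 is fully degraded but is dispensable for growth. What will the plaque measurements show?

I start with what a plaque actually is: a clear hole in a stained sheet of living fibroblasts, made by repeated rounds of parasite invasion, replication and egress. Anything that stops the parasites removes the holes, and anything that kills the fibroblasts removes the background needed to see them. Losing a dispensable protein should do neither, so the question is whether the auxin is harmless.

At the usual 500 µM, I would expect it to be well tolerated for a week. But this plan specifies 50 mM, a hundred times more, or roughly 10 grams per litre. The sodium salt avoids an acid load on the medium, but it still adds roughly 100 mOsm to a baseline near 300. It also exposes both cell types to a large amount of a membrane-permeant weak acid for seven days. That is very likely to harm them, and would do so even if no protein carried a degron.

I therefore expect normal plaques without auxin, but few, tiny or no plaques with it, probably on a thinned or detached monolayer that may be unscorable. This could falsely suggest that TgPR48 is essential. The student should check whether 50 mM was meant to be the stock concentration and use 500 µM final, including the untagged TIR1 parent and uninfected monolayers with and without auxin. At that dose, a dispensable TgPR48 should give similar plaque numbers and areas in both conditions.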